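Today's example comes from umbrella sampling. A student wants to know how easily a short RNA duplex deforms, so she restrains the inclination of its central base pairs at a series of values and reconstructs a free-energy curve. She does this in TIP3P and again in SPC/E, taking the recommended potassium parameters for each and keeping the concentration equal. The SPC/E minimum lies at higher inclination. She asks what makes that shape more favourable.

A specialist would stop at the words "for each". She has used two different potassium models, and a free-energy curve reflects both the water and the ions. The potassium usually paired with SPC/E spends more time on phosphates and in the major groove, where it plausibly eases backbone repulsion. Equal concentration tells you nothing about whether equal numbers are bound.

So before she studies hydration, have her trade the ion sets between the waters and compute two diagnostic curves, with boxes and ion numbers unchanged. From all four, she obtains the unbiased mean inclination, omitting two pairs at each end.

Now, in each water, take the SPC/E-ion value minus the TIP3P-ion value. Average those, and you have the ions' contribution. Whatever remains of the original gap is water's. If the two subtractions disagree beyond replicate error, the ingredients interact.

She should also count cations, reweighting to remove the bias, out to the nearest-RNA-atom distance minima around 3.5 and 6.3 Å. Do binding and shape both travel with the ions? Probably, but the evidence is slim, which is why she checks.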